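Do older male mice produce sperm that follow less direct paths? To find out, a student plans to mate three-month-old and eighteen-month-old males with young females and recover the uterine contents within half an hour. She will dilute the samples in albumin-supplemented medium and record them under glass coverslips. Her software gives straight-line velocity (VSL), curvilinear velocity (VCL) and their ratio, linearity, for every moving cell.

First obtain a surface that demonstrably leaves fresh ejaculated sperm free to swim. The need follows from how each track arises.

A swimming head travels forward, whereas a head stuck to glass rocks in place. Rocking produces some VCL but almost no VSL, so linearity approaches zero. With a fraction f attached throughout, mean VSL ≈ (1 − f) × free VSL. If half are anchored, apparent speed halves, and an age difference in adhesion can imitate one in swimming.

Albumin does not make f negligible. It protects epididymal sperm well, yet most fresh ejaculated sperm still attach, and filtering them out leaves a potentially biased remnant.

Therefore dip warm slides and coverslips in molten 0.5–1% agarose, drain and dry them, assemble with 100 µm spacers and rehydrate at 37°C. This recipe comes from general practice, so divide a fresh ejaculate between treated and untreated chambers and count fixed heads with beating tails. Accept roughly 10% or fewer, provided beating is preserved. Then record both ages at one short delay, analyze tracks that never attach and report attachment per male.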